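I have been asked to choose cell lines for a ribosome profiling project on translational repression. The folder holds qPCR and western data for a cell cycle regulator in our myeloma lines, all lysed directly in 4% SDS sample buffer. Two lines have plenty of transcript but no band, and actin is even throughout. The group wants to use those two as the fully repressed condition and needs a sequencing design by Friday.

Most people would start by planning libraries for the blank lines. But even 4% SDS can underreport a protein, and actin cannot vouch for my target's recovery. I will first lyse equal pellets, including a positive line, in sample buffer with and without 300 mM NaCl, then blot equal cell equivalents together. Support for this comes from one protein, so mine needs testing. If salt reproducibly reveals a band that knockdown removes, "fully repressed" is wrong. I would then extract every line with salt and choose those whose protein remains low relative to mRNA.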